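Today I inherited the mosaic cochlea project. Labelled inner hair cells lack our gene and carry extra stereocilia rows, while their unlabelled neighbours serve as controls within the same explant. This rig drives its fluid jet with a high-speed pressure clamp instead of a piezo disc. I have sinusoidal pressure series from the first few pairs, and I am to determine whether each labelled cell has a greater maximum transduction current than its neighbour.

Bundles with extra rows can split under oscillating flow before all their channels are recruited, whatever drives the jet. I will therefore keep the oscillation at a safe pressure and insert a steady excitatory step between two identical bursts, cautiously raising it from a quarter of peak pressure until the second response levels off. A second-to-first ratio of peak-to-peak currents above one suggests that oscillation alone missed current. I will compare neighbours by their largest reproducible responses. Evidence for this is sparse, so I will also check pairs of bursts without the step.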